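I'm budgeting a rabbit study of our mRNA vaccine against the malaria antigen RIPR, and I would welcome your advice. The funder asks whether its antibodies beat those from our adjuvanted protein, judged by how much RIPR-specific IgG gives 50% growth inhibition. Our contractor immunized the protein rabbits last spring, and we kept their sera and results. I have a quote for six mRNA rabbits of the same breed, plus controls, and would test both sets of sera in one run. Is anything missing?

Rabbit cohorts receiving an identical vaccine can differ two- to threefold in potency per microgram of specific IgG. A shared run cannot erase this, and matching breed is no proven safeguard.

Budget for new protein rabbits on last spring's regimen. Randomize one batch across mRNA, protein and controls, immunize them concurrently, and compare geometric mean potency only between those vaccine groups.

The evidence is slim, so check with your saved sera. Changed readings suggest drift or storage damage. Unchanged readings that differ from the new protein group's suggest a cohort or lot effect.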